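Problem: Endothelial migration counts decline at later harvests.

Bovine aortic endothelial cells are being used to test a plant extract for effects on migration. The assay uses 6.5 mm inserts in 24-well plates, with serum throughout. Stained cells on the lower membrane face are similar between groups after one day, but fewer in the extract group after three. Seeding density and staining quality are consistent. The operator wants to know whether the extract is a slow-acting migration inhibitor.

Possible cause: Cells may be crossing normally and then detaching. Membrane staining misses them, particularly during long incubations with serum above the insert. How much this affects endothelial cultures must be measured, as there is no general correction factor.

Action:

1. Repeat with separate wells for each harvest, keep serum matched, and save every lower well. This is the essential change.
2. Remove inserts gently and obtain the usual underside counts.
3. Centrifuge the lower medium and count viable cells.
4. Fix each floor with 70% ethanol, give it two gentle PBS washes, and count about eight random fields. Image all of it if cells are sparse or patchy.
5. Multiply field averages by surface area divided by field area. The floor is about six times larger than the membrane.
6. Record the underside total as U and floor plus floating cells as D. Staining misses the fraction D/(U + D).

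Interpretation: Lower U with U + D matching the control points to poorer attachment. Lower U + D is consistent with inhibition, once toxicity and slower division are excluded. Test motility separately by wound closure.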